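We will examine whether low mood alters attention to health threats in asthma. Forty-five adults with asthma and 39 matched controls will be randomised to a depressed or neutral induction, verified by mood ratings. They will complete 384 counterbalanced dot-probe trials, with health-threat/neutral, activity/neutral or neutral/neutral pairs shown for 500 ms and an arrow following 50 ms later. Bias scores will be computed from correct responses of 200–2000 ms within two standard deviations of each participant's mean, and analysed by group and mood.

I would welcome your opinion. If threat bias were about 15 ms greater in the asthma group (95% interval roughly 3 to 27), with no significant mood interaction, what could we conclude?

Let's ask what else differs between our groups. People with asthma might respond more slowly or variably, perhaps through medication or poor sleep. Each bias score is a within-person difference, so a constant delay cancels. Proportional slowing doesn't, but even 10% slowing would add only about 2 ms to a 20 ms bias.

Would trimming cancel too? One group could lose more trials, but each person's cutoff follows their own spread and typically removes roughly 5%. To manufacture 15 ms, exclusions would have to differ by both group and probe position. With an easy arrow judgement, errors should be few, and trimming is more likely to shrink a real bias slightly. We can check exclusions by condition and recalculate with medians.

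The interaction is our weaker result. With about 21 people per cell, its interval would be roughly twice as wide as the group effect's, around ±24 ms, so it could hide a mood effect as large as the group difference.

We can conclude that adults with asthma show modestly greater attentional bias towards health threats at this exposure time, averaged across moods, although the size is uncertain. We have no evidence that low mood alters that difference, but we haven't shown that it is independent of mood.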